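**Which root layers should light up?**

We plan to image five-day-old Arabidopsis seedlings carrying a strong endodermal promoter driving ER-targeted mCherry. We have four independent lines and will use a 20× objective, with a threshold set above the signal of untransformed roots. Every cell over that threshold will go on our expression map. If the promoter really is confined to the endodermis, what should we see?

**Best answer**

Most people would worry about autofluorescence, but your untransformed roots cover that.

I would look instead at the inference that a label was made wherever it is found. A stable label that gets loose can accumulate elsewhere, making its source seem more widespread. In PET tracking of injected cells, radioactive metal escapes from dying cells and settles in bone, which then appears to hold cells that never arrived.

Your label is mCherry, and its route out is through plasmodesmata. Expect a bright endodermis, quite possibly flanked by dim cortex and pericycle that your threshold would wrongly add to the map.

Although protein inside the ER generally stays in its cell, this kind of construct can also yield free mCherry, which at about 27 kDa moves readily between cells. The resulting gradient mimics weak promoter activity, and can recur in all four lines because they share the construct.

Take thin, high-magnification confocal sections through the nuclei of the dim cells, with the exposure set for them. ER signal forms a network and a ring around a dark nucleus, whereas free protein fills the nucleus and cytoplasm. Map only cells with clear ER signal, and report those with only free signal as probably receiving mobile protein.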